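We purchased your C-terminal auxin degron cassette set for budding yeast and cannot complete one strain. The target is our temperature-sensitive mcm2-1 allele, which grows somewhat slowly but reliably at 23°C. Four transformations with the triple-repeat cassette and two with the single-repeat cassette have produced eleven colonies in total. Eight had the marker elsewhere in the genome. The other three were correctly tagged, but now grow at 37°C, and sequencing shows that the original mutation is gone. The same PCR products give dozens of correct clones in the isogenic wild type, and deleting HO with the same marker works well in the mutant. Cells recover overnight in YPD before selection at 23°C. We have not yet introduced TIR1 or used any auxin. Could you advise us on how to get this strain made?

The most likely explanation is that a C-terminal tag is lethal in combination with mcm2-1. Even without TIR1 or auxin, a single repeat can leave an already weakened protein with too little activity, so the shorter cassette is not a dependable remedy. Your controls show that the cassettes and transformation work, and recovering correct tags only with loss of the mutation suggests strong selection against the combination. More haploid transformations are unlikely to help.

1. Tag an MCM2/mcm2-1 diploid and identify clones with the tag on the mutant copy, by sequencing a tag-specific PCR product spanning the mutation. Dissect at 23°C. Two viable, marker-free spores per tetrad would confirm lethality. If tagged spores grow and retain the mutation, you have your strain.
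2. Also dissect with MCM2 on a URA3 CEN plasmid. You can then test covered haploids on 5-FOA at 18 to 23°C.
3. If the combination is lethal, try a small N-terminal degron with a flexible linker under the native promoter. This needs a different construct, and should be tested on wild-type MCM2 too.

If you simply need to remove Mcm2, add TIR1 to your tagged wild type and start with 0.5 mM IAA, checking depletion by western at 30 and 60 minutes. If you need to study the mutant protein, add untagged mcm2-1 to that strain, so that auxin leaves only the mutant version.

Whichever route you take, recheck the mutation and temperature sensitivity before introducing TIR1. We suggest inducible TIR1 or OsTIR1(F74G) with 5-Ph-IAA, since basal degradation could kill a marginal strain.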